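About 28 nanolitres of tracer, I read, is enough to mark later-born descending neurons in mouse cortex while missing the earliest cohort. Call everything unmarked forebrain-projecting, and you can invert the birth order. My takeaway is that a method can work beautifully on one subgroup and scarcely touch the next.

Now for my own job.

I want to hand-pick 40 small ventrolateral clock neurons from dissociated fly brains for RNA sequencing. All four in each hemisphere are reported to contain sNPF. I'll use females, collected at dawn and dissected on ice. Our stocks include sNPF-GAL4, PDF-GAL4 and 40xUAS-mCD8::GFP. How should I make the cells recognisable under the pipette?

Whatever I choose decides which cells exist for me, and any subgroup it skips gets discarded with the background. sNPF-GAL4 would be my tracer, and the clock neurons could be my earliest cohort. With the anatomy gone, I might pick bright mushroom body cells and sequence the wrong neurons.

The analogy can't give me numbers, but the limited counts for this line are discouraging. Even with antibody staining, I should expect about zero labelled small ventrolateral or dorsolateral clock cells per hemisphere in females, and under 0.5 each in males, against the map's four and two. Probably the driver lacks part of the gene's regulation. I'll use PDF-GAL4, which labels my targets reliably, confirm GFP within PDF-stained cells in intact brains, and separate the small neurons from their large neighbours by size.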